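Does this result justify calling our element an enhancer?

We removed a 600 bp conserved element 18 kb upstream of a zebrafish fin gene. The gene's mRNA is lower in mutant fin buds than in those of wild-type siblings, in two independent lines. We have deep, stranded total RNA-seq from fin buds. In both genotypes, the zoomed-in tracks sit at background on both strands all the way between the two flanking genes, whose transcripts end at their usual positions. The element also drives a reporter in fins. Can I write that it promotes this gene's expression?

Best answer: A quick conclusion from a deletion can mistake a newly extended transcript for lost regulation. That happens when an RNA normally ends inside the removed segment and its promoter survives. Polymerase then continues into a neighboring gene, adding to its counts on the same strand or possibly suppressing it from the opposite one. The RNA may be unannotated, and even a divergent neighbor can be reached, which is why coverage on both strands matters.

Your tracks already address this. In the relevant tissue, at good depth, no wild-type transcript enters the element, and no mutant transcript crosses the interval. There is no sign of an RNA that lost its end, so you have no reason to pursue junction assemblies or build a line with a replacement terminator.

Go ahead with the standard interpretation. Report the fold change and its uncertainty for each line against its siblings, and show the reporter and coverage tracks alongside. Together they support the statement that the element acts as an enhancer of this gene in fin buds.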